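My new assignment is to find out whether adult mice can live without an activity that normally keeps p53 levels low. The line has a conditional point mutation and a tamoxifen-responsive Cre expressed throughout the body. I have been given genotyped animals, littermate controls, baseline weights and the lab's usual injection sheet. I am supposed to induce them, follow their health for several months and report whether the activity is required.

Survival after induction reflects both the new genotype and how that genotype handles being induced. If p53 is piling up, the usual intraperitoneal tamoxifen in oil may cause severe intestinal injury in animals that could otherwise live with the mutation. My littermate controls would give false reassurance, because the damage takes the allele and the procedure together.

My most important choice is therefore to dose subcutaneously, which can spare the gut without sacrificing recombination. I will check that our protocol covers it. The evidence is thin and specific to E3-dead MDM2, so I will begin with a few mutants and Cre-positive wild types.

For mice heavier than 20 g, I need 3 mg the first day and 2 mg on each of the next three. Dose over concentration makes that 150 µL and then 100 µL of a 20 mg/mL solution. I will move around the back, watch for escaping oil and weigh everyone daily.

Healthy mice mean little unless they have switched. I will take tissues 5 and 10 days after the first injection for histology, allele-specific PCR and p53 staining, adding a Cre reporter if possible. If we have conditional Mdm2 knockouts, they make a positive control, since they should lose weight around day 4 even by this route.

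If my allele behaves like E3-dead MDM2, p21 will climb in gut and spleen at the first sampling and settle by the second, with p53 still high. Liver and pancreas lag behind and can be injured without weight loss, so I also want plasma ALT, AST and lipase.

For the long follow-up, I will use both sexes, allow for male hernias near day 60 and list those separately. I will recheck recombination in case unswitched cells have taken over.

Should mutants sicken during induction, I will compare routes at equal dose and recombination before reporting that the activity is required.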